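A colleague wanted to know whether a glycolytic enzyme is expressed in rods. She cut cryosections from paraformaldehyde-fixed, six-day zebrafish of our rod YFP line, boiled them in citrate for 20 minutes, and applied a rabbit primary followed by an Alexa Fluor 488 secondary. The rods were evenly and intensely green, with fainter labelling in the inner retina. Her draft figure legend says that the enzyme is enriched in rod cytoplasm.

The legend is premature, because all of that rod signal could be YFP. Boiling in citrate can quench GFP yet leave YFP bright, and borohydride bleaching may not remove it either. Rod expression is undetermined, although the inner retinal labelling may be real. She should restain with a far-red secondary and accept the result only if it vanishes without primary in the same line. Since experience varies between labs, she should also image unstained transgenic sections before and after boiling, at her staining exposure. Green stays reserved unless it drops to the level of a boiled non-transgenic sibling.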